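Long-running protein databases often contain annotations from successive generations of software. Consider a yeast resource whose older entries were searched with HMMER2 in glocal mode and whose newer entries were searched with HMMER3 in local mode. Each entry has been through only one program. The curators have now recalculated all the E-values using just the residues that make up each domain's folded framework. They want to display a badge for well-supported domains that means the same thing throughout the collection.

Award the badge using a different, empirically chosen threshold for each program. Run a structurally classified reference set through both the old and new pipelines, including rescoring. Assign every superfamily all of its models, and treat matches to other models as negatives. For each pipeline, plot the fraction of reported negatives whose fold-critical E-value is at or below t. Read both thresholds at the same height, such as 1%.

A uniform threshold would give the badge two meanings. At 0.1, something like half the wrong-superfamily matches among older entries would qualify, as would roughly eight in ten among newer ones. The direction is surprising, because it is glocal alignments that are relieved of forced loop penalties. Nevertheless, HMMER3 generally needs a threshold two to three orders of magnitude smaller.

That gap has not been widely tested, so confirm it on superfamilies excluded from calibration, and recalibrate after changes to versions, libraries, filters or reporting limits. Matching these rates equalises how often a reported error earns a badge. It does not establish which program is more accurate overall.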